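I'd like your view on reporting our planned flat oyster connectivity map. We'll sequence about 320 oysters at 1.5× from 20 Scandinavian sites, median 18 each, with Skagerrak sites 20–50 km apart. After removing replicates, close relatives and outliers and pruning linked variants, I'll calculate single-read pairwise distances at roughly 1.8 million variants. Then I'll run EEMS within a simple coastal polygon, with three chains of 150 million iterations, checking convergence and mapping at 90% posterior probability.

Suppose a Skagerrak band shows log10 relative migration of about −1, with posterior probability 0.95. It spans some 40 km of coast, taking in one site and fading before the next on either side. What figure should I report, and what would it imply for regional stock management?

My starting point is that −1 means effective migration tenfold below the map average. EEMS was built for populations whose similarity reflects long-term, symmetric exchange between neighbours, with enough sampling for several comparisons to support a barrier. Flat oysters have current-borne larvae, very uneven reproductive success and a history of being moved by people. One bed can therefore be distinctive without any obstacle along the coast.

That matters because this band contains one site and fades before both neighbours. Surrounding a site with low migration is exactly how EEMS accommodates an unusual sample. Its local diversity parameter absorbs some peculiarities, but not introduced ancestry. Against weak marine differentiation, a small offset could produce a tenfold contrast, and removing relatives and individual outliers won't remove an offset shared by a whole bed. The 0.95 probability supports below-average migration within the model, without establishing its magnitude or cause.

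I would rerun without that site and check whether pairs spanning the band are more different than equally distant pairs elsewhere. That second check matters because dropping the site also reduces resolution. A regional barrier should still separate the flanks, but I expect this band to disappear.

I would report the tenfold figure only as a local model estimate associated with one site, alongside the omission result and pairwise FST. It gives no defensible figure for regional restriction of larval exchange and does not justify splitting Skagerrak stocks. Unless the flanks prove distinct, I would investigate that bed's stocking history and sample quality, particularly before using it as broodstock.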